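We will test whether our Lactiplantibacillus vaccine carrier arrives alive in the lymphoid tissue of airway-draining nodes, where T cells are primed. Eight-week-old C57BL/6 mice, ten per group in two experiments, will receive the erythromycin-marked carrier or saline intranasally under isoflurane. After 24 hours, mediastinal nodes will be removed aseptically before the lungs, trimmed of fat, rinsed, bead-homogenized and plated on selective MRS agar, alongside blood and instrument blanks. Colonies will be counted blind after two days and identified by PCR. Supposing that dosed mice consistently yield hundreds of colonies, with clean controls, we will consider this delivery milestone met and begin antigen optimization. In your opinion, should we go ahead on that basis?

A bacterium inhaled under isoflurane can reach the lower airways, where most of the dose will be cleared or killed. Survivors can travel to the mediastinal nodes inside dendritic cells or drift there in lymph, and both routes are plausible within 24 hours. The question is where they are sitting when you remove the node.

Contamination from the heavily dosed lung seems unlikely to explain consistent counts, since you take the nodes first, trim and rinse them, and run instrument blanks. Clean blood cultures argue against circulating bacteria, while erythromycin selection and PCR deal with resident lactobacilli. Killing during homogenization would lower the counts rather than create a false positive.

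The route through the node is more troubling. A free bacterium arrives in the subcapsular sinus, a lymph channel separated from the lymphoid tissue by a cellular lining. It is far too large for the conduits that carry small soluble antigens inward. It may remain in the subcapsular or medullary sinuses, either free or recently captured by macrophages, without ever reaching the T cell zone. Rinsing will not remove it, and homogenization will release it to form the same colony as a bacterium carried deep into the paracortex. Indeed, bacteria that escape uptake may survive best and dominate your counts. Their antigen could still prime T cells, but that differs from live delivery into the tissue.

I am fairly confident that hundreds of colonies would show live arrival at the node, but they risk overstating the milestone as you have defined it. Before declaring it met, I would add one check: section nodes from additional dosed mice at 24 hours and locate the carrier relative to LYVE-1, CD169 and CD3 staining, using a viability-linked signal such as a reporter induced shortly before harvest. Count the milestone as met if active bacteria lie beyond the sinuses, within the lymphoid tissue.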